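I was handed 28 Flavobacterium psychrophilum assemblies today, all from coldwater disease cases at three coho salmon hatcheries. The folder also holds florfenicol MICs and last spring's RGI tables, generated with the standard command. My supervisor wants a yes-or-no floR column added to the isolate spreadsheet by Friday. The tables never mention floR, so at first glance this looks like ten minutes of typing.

I can't enter "no" yet. Even a full-length, 99%-identical floR can miss CARD's bitscore cutoff and vanish as Loose. I'll rerun with `--include_loose` and shortlist hits with at least 80% identity and 80–120% of reference length, checking that they cover most of the reference. Those limits are provisional, so I'll look for a gap in the sorted identities. Then I'll run ResFinder on everything, allowing imperfect matches, align any disagreements, and compare with the MICs. Remaining negatives become "not detected," with versions and thresholds attached.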